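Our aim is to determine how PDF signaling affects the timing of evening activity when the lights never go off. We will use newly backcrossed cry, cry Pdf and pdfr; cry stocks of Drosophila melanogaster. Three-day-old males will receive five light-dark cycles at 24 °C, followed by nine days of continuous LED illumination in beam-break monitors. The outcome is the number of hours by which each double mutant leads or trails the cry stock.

Every genotype will be tested at 30, 300 and 1,000 lux, with about 30 flies per condition. One level would mislead, because brightness moves double-mutant phase enough to erase or reverse a delay while scarcely affecting cry controls. We will fit cosine peaks on day two, before rhythms weaken, and wrap each mutant-minus-control difference in circular means as ((difference + 12) mod 24) − 12. Bootstrapping flies will test for changes across levels. We will attribute a general direction to lost signaling only if its sign holds at all levels and in a repeat series.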